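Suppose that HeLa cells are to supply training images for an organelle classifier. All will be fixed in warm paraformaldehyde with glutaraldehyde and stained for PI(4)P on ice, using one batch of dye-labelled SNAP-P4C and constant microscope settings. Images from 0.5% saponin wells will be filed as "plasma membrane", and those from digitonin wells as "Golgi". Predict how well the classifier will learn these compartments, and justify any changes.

Differences in dye or exposure are unlikely to mislead it, because the probe batch and settings are constant. The weakness is that the labels are inferred from sample treatment, using a rule obtained with another detector. What a treatment reveals can depend on the reagent that reads it out, so the rule cannot be assumed to survive a substitution.

The pairing of saponin with the surface and digitonin with the Golgi describes anti-PI(4)P antibodies. If the substitute sees both pools in saponin, the classifier will be taught that Golgi structures are plasma membrane. It might still separate the two image sets, while learning only detergent effects.

The compartments will indeed be learned poorly. After this fixation, SNAP-P4C in cold 0.5% saponin labels plasma membrane, Golgi and endosomes simultaneously. This is an empirical property with no established mechanism. The digitonin wells should be omitted, and all cells stained in saponin with 500 nM probe and 5% BSA for 45–60 minutes on ice, then washed cold and post-fixed. Training labels should be assigned to regions within each cell, using independent markers for the three compartments.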